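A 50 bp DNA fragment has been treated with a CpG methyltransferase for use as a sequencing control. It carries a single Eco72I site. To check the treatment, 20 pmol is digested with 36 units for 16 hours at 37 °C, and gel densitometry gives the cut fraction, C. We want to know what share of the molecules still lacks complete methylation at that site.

Molecules carry zero, one or two methylated strands, in fractions N, H and F. Their cleavage probabilities are approximately 1, h and 0, giving C = N + hH.

Assuming that one methyl group blocks the neighboring bond sets h to zero. Here, however, h is very roughly 0.5, whichever strand is modified.

Since C ≤ N + H ≤ N/h + H = C/h, incomplete methylation lies between C and about 2C.

Because that half is weakly established, measure h using both hemimethylated versions of this fragment, digested identically alongside unmethylated and fully methylated controls.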